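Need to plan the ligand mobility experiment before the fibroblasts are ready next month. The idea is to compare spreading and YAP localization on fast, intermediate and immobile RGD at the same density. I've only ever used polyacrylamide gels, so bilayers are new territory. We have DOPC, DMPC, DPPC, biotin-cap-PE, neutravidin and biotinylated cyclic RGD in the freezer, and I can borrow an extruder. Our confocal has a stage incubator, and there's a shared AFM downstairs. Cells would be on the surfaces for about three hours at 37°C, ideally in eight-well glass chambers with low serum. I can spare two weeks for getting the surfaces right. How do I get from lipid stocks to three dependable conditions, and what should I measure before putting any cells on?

I'd use DOPC for fast, DMPC for intermediate and DPPC for effectively immobile RGD. DMPC melts near 24°C and may be only about twofold slower than DOPC at 37°C, so establish that separation first.

Spend week one making bilayers. Mix each lipid with 0.2 mol% biotin-cap-PE, adding a trace of lipid dye for test batches. Dry, leave under vacuum for two hours, hydrate at 1 mg/mL in HEPES-buffered saline and extrude 21 times through 50 or 100 nm pores. Incubate at 0.2 mg/mL with 2 mM calcium on freshly cleaned glass for 30 minutes. Work at 37°C for DMPC and 55°C for DPPC, from hydration through rinsing. Cool slowly, block with BSA, then add 10 µg/mL neutravidin and 1 µM RGD for 30 minutes each, washing after both. Never drain the wells.

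In week two, use fluorescent neutravidin to measure uniformity, density and FRAP at 37°C in your medium, initially and after three hours. Aim for densities within 20%, about 90% recovery on the fluid lipids and almost none on DPPC, across three preparations. Check DPPC for cracks by AFM. If DMPC is too fast, try adding 20 to 30 mol% cholesterol. If you slow it with DPPC instead, image that blend by AFM at 37°C before and after adding neutravidin. Just above the melting range, binding may induce gel nanodomains despite even fluorescence and full recovery, so RGD could be patchier as well as slower.

Include wells without RGD, since spreading there reveals defects or adsorbed serum protein, and seed sparsely because cell contacts alter YAP.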